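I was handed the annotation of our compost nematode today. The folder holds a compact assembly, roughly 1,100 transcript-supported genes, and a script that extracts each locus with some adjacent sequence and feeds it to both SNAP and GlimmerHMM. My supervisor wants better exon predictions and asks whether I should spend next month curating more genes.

Before curating, I should check how much flank that script takes, because it could matter as much as extra genes. Going from 250 to 1,000 bases can knock up to about ten points off SNAP's exon scores, yet GlimmerHMM may even gain slightly. I can't assume that holds for worms. I'll extract the same genes with 250, 500 and 1,000 bases each side, retrain both programs, and compare exact-exon sensitivity and specificity inside held-out genes. Each program keeps its own best length, provided resampling agrees.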